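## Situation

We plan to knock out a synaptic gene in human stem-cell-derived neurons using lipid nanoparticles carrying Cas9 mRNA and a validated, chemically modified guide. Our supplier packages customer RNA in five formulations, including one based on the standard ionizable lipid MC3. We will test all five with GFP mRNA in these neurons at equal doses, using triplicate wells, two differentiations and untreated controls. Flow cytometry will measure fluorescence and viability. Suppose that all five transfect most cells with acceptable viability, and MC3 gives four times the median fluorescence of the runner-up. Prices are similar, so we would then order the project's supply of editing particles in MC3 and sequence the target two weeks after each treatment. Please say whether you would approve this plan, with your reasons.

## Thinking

The figure driving your purchase is median GFP fluorescence, so I would first ask what produces it. A particle must package a short mRNA, enter a neuron and release that RNA for translation. A knockout requires it to package a message about four to five times longer together with a small guide, and to deliver both so that enough loaded Cas9 reaches the nucleus.

Could the fourfold lead be noise or toxicity? Triplicates, two differentiations and viability measurements make that unlikely. A few very bright cells would not explain a median, and you are testing in the relevant neurons. The guide is validated and chemically modified, so its activity and stability are not my main concern either.

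Could brightness change without editing following it? Editing saturates once both alleles are disrupted, so the runner-up might do equally well. That alone would not matter, since at similar prices you lose nothing by choosing MC3 in a tie.

A reversal would matter, and I cannot exclude one. RNA is a structural component of these particles, which assemble around it. Changing its length and adding a guide can alter loading, internal organization and release, to different degrees with different lipids. The editing particles would therefore be new preparations whose ranking you have not measured. All five already reach most cells, and the extra GFP does not tell you which copes best with the larger, mixed cargo. Your sequencing would reveal poor editing, but only after the whole supply had been bought, and with no alternative for comparison.

MC3 may well work, and it remains the best single guess. I am nevertheless fairly confident that the risk is too large for a bulk order, so I would approve the plan only with a change to the selection step. Have the supplier make small batches of all five with your actual Cas9 mRNA and guide, treat the neurons at equal doses with the same replication, and sequence at two weeks. Buy the formulation that gives the most frameshifted alleles at acceptable viability.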